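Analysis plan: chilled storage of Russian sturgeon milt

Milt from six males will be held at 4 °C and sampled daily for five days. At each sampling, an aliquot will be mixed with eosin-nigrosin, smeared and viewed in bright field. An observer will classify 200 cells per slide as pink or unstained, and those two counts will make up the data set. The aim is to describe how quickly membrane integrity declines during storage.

The outcome here is dye exclusion, with no cell dimensions recorded. Plain eosin and Diff-Quik can swell Russian sturgeon sperm heads, which biases assessments of size or shape and would call for Spermac. Classifying a cell by colour does not depend on its size, so eosin-nigrosin remains appropriate.

We will stain as planned, keeping contact time constant. Percentage intact will be calculated as 100 × unstained cells / total cells counted. The counts will be modelled against storage day by binomial regression, allowing for repeated samples from each male.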